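To follow messenger RNA in living cells, microscopists steer a fluorescent, non-cutting Cas9 protein to it with a guide RNA. Strong protein expression with just one guide gene can leave no visible labelling, probably because unloaded protein accumulates as background. More generally, a probe can become too plentiful for whatever keeps it specific.

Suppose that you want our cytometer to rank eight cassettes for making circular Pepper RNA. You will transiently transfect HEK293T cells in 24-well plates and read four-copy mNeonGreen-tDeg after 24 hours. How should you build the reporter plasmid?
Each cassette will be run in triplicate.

Your probe also relies on a cellular process with finite capacity, and surplus probe tends to shine whether or not its target is present. Cas9 needs loading, whereas tDeg needs destroying unless Pepper protects it. Overproduction would make poor cassettes resemble good ones. Extra guide helps Cas9, but extra Pepper cannot darken your negative control.

The reporter switches well only within a window of expression. Even the moderate EFS promoter overshoots here, apparently outrunning degradation, and gives bright controls with about twofold activation. We recommend UbC, at about tenfold, with the weaker miniCMV, at about sixfold, for comparison. Before booking the full run, test both with and without Pepper, and keep the highest ratio that comes with a nearly dark control and usable signal.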